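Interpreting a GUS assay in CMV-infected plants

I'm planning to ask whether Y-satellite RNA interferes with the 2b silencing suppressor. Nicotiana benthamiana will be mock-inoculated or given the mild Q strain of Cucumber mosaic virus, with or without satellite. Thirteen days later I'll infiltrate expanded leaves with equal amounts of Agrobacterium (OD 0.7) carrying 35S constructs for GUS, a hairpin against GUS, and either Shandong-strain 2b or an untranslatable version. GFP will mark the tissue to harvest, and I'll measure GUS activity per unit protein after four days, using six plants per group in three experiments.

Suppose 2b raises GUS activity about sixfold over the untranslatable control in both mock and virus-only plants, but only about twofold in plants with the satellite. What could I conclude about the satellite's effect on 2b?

The obvious reading is that the satellite weakens 2b's suppression of hairpin-induced silencing. The rescue falls from sixfold to twofold, so 2b still has an effect, but a much smaller one.

That reading could be undone if established infection made leaves poorer at expressing Agrobacterium-delivered genes, leaving too little 2b to do the job. Your virus-only plants speak directly to this. They have been infected for the same thirteen days and give the same sixfold rescue as mock plants, so infection itself isn't limiting 2b's effect. The satellite would have to impose a substantial expression defect of its own. It does yellow the leaves, but it generally lowers helper virus accumulation, and you are harvesting tissue where GFP confirms that transient expression worked. Each ratio also compares infiltrations under the same infection condition, so a general change in GUS output or protein content largely cancels. Poor delivery is therefore an unlikely explanation for losing this much rescue.

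Provided the pattern recurs across your three experiments, supported by a construct-by-infection interaction on log GUS activity, the straightforward reading holds. Competition for 2b by abundant satellite-derived siRNAs would be a plausible mechanism, although this assay doesn't identify one. You can conclude that Y-satellite substantially but incompletely interferes with 2b-mediated silencing suppression, cutting the fold rescue to about a third, and that the helper virus alone does not.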